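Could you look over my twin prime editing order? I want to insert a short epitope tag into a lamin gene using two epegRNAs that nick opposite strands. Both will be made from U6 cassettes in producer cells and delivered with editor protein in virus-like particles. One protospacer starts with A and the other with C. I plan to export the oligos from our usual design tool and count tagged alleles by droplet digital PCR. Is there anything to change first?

Check whether the tool prepends a G, and keep both spacers at 20 nucleotides. Particles supply a brief dose with little guide to spare, and that overhang probably impairs loading, cutting editing severalfold at some sites. For each guide, order the native 20-mer and a version with G replacing its first base. Make sure the vector adds no G either. The evidence is limited to a few targets, so compare your pairs against the extended pair at equal, nonsaturating particle doses, and keep whichever gives the most tagged alleles.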